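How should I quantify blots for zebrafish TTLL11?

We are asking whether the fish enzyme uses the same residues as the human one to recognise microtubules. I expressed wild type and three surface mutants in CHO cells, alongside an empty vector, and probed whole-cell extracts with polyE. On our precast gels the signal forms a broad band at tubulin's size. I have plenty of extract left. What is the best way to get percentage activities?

Best answer: Separate α- and β-tubulin, identify each with its own antibody, and measure only the polyE signal that coincides with them.

PolyE detects glutamate chains on any protein. In HEK293T cells, TTLL11 modifies an unknown substrate lying between the two subunits, even when mutations weaken its grip on microtubules. Including that band, or mistaking it for β, could make an essential residue seem dispensable. An empty-vector lane cannot correct for something the transfected enzyme produces. This pattern rests on qualitative overexpression blots, so you must establish whether it holds for the fish enzyme in CHO cells.

Cast a 10% gel using 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a suitable grade, such as Sigma L5750. Load within the linear range and detect the subunits in a second channel. Report any intervening band separately, running longer if the boxes touch.

For each subunit that wild type clearly modifies, divide polyE by total tubulin. Subtract the empty-vector ratio, then express each mutant as a percentage of similarly corrected wild type, checking that enzyme levels match.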